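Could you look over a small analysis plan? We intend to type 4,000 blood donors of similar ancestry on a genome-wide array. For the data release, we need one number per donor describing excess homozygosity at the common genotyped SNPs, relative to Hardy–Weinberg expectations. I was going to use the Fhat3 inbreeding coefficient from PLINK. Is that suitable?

Yes. The concern with Fhat3, or F_UNI, arises when estimating inbreeding depression from human arrays, where it gives weaker trait slopes than F_ROH, which counts only long homozygous runs. Even there, results vary by lab, and you would check by fitting both.

Your target is common-SNP homozygosity itself, which F_UNI predicts better. Homozygous sites outside long runs belong in your number.

Keep autosomal SNPs with minor allele frequency of at least 5%, exclude SNPs and donors with over 3% missingness, run `--ibc`, and release the Fhat3 column.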